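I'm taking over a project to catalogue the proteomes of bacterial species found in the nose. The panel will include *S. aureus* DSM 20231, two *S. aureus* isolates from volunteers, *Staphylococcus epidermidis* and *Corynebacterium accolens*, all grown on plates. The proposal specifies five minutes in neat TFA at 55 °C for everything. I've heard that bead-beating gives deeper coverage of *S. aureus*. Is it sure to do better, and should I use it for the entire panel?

For DSM 20231 on plates, yes. Bead-beating identifies around three times as many peptides, so that strain goes straight to the mill. Whether the advantage carries over to my other four organisms is an open question, which I can settle for each with a split culture.

I'll divide one harvest between the two methods, ideally with three preparations apiece. Every portion will contain PBS-washed cells equal to 2 mL at OD600 = 1.

The acid portions get 50 µL of TFA for 5 minutes at 55 °C, then 450 µL of 2 M Tris base, before digestion.

The mechanical portions, and all my DSM 20231 samples, go into 500 µL of buffered 8 M urea with no heating. They get three 45-second bursts with 0.1 mm silica beads at 6.5 m/s, with 90 seconds off between bursts. I keep what stays in solution after 5 minutes at 10,000 × g. Both kinds of lysate need plating to confirm inactivation.

For digestion, 20 µg of protein is captured on 150 µg of SP3 magnetic beads in 70% ethanol. Three 80% ethanol washes and an acetonitrile wash follow. Next comes an hour at 37 °C in 100 µL of 100 mM HEPES (pH 8.5), 10 mM TCEP and 50 mM chloroacetamide. I finish with 1:50 trypsin overnight at 37 °C, acidification and C18 desalting.

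Then I'll inject equal peptide amounts under one acquisition method. Match-between-runs must be off, or a weak run could borrow identifications from a strong one. Peptide counts decide the matter, since a preparation can kill well and assay normally while covering the proteome poorly.

Where the counts are similar, I'll keep TFA. Any organism for which TFA falls clearly behind, or which I have no time to compare, gets bead-beaten.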